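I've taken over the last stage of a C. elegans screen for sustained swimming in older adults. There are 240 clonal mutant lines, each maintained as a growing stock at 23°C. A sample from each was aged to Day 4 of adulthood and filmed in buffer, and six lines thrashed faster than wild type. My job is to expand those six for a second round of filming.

Do I need offspring from the filmed animals themselves? If so, their depleted sperm would call for young males, ideally after an early one-day FUdR pulse, which can improve late fertility. But each candidate here already has a growing clonal stock, so young, self-fertile relatives carry the same mutations. Neither treatment is needed for recovery. I'll pick several L4 hermaphrodites from each of the six stocks onto fresh seeded plates, let them self, and freeze some progeny. Then I'll synchronize new cohorts and film them on Day 4 beside wild type.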